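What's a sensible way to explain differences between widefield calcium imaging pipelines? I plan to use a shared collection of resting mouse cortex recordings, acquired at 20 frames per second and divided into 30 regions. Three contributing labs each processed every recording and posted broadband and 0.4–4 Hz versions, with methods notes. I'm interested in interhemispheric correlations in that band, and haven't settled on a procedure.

Best answer: You have outputs and notes, but didn't witness the processing that links them. A step can appear in the notes without reaching the data, and whatever it would have changed then looks like the work of another step. If one lab's band-pass were missing, you might blame its haemodynamic correction for a difference in bandwidth.

I don't know that this affects your collection. It does affect the ABIDE fMRI release, where NIAK's "filtered" series match its unfiltered ones exactly and three other pipelines are properly band-passed. The cause is unknown.

Start by finding the maximum absolute difference between each lab's two versions of every recording. Zero means that they're duplicates. Then examine spectra, where filtered traces should fall away above 4 Hz. If the labs differ, filter all the confirmed broadband traces identically and compare Fisher z gaps before and after. Bring in the methods notes to suggest tests for whatever gap persists.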